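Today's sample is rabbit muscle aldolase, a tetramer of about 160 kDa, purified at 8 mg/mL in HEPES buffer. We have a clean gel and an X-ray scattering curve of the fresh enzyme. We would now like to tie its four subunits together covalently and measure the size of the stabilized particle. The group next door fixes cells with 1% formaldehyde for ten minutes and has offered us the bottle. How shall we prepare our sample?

Decline the bottle, because the choice of reagent matters more than anything else today. In a cell, crowding probably holds proteins in place during fixation. In our tube they move freely, and ten minutes in 1% formaldehyde can join them into clumps. We would measure those clumps and conclude that aldolase is bigger and heavier than it is.

Use the NHS ester BS³. At 1-10 mM, it generally leaves scattering essentially unchanged for up to an hour. Dissolve it at the last moment in amine-free buffer near pH 7.4. To find the molar excess, multiply millimolar reagent by protein mass in kilodaltons and divide by milligrams per milliliter. For us, 1 × 160 / 8 gives twenty per tetramer. A more dilute sample would need less reagent.

Start with 1 mM for thirty minutes, taking earlier and later aliquots too, and leave one tube untreated. Stop each reaction with 20-50 mM Tris, pH 8. Run a denaturing gel and pick the gentlest treatment that links enough subunits.

Now collect scattering, subtract each sample's matched buffer, and lay the treated curve over the untreated one. Look below a q of about 0.5 inverse nanometers. If the intensity has risen, reject that condition. An upturn following q to the minus four signals large, compact aggregates. You need the untreated curve even with a crystal structure, because your stock may already contain larger oligomers.

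What if you must use formaldehyde? Take 0.1% for ten to twenty minutes, quench with 500 mM Tris, pH 8, and leave the gel samples unheated. Watch the clock, since even this dose alters proteins given longer.

These conditions rest on only a few proteins, so always make the overlay. And remember that it vouches only for overall shape. Our aldolase could look perfect and have lost up to half its activity.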